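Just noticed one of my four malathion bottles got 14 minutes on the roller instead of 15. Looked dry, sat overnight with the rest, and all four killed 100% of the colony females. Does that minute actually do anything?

No, that minute makes no practical difference, so keep the bottle's result with the other three. Rolling spreads the solution evenly while the acetone evaporates, and once there is no liquid left to run or pool, more turning does essentially nothing. Fifteen minutes is a convenient allowance for reaching that point. Yours looked dry, and standing overnight would have cleared any remaining traces of solvent.

The 100% kill is what you want from a colony check. It wouldn't reveal small differences between coatings, because a diagnostic dose is meant to kill susceptible females with room to spare, but it does show that the bottle works. Provided the control was fine, there is no reason to recoat or repeat anything. Note the 14 minutes on the sheet and use it within your normal storage and reuse limits.

For future batches, tilt each bottle against the light as it comes off the roller. If anything still runs, give it a few more minutes uncapped.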